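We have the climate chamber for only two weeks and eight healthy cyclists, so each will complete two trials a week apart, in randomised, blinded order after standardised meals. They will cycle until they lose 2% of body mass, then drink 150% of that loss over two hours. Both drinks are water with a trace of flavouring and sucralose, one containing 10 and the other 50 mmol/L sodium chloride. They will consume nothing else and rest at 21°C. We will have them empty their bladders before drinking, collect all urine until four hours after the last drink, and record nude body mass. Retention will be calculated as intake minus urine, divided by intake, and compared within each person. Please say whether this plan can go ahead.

The main question is whether the design can detect a sodium effect. Assuming a 70 kg cyclist, a 2% loss means drinking 2.1 litres, which supplies about 21 mmol of sodium in one trial and 105 mmol in the other. That difference corresponds to the sodium in roughly 0.6 litres of extracellular fluid. Only part will appear as extra retention, but a few hundred millilitres is plausible, and eight paired comparisons have a reasonable chance of detecting it. A small effect could be missed.

The collection period might be too short if the drinks emptied from the stomach at different rates. However, both are dilute and essentially free of energy, and four hours after the last drink should capture most of the diuresis. Emptying the bladder beforehand excludes urine formed during exercise.

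Intake minus urine ignores respiratory loss and continued sweating. These should be small and similar across trials at 21°C, and nude body mass provides an independent check. Food and other drinks cannot confound the result because none are allowed.

Carryover is also unconvincing. A week is ample for fluid balance to recover, a single heat exposure produces little lasting acclimation, and the order is randomised. Exercising to a fixed mass loss keeps the deficit comparable even if sweat rate changes. Differences in sweat sodium between people largely cancel in the paired comparison.

Some cyclists may taste the stronger salt despite the flavouring. With the drinking volume prescribed and urine measured objectively, that knowledge has little opportunity to alter the outcome. Dangerous dilution of blood sodium is unlikely in healthy adults drinking about a litre an hour from a fluid deficit, with a net surplus of at most about 0.7 litres in this example.

Finally, sixteen trials fit into the booking at one or two per day, with each cyclist returning on the same weekday. None of these objections survives strongly enough to justify a change, and confidence in the design is high. The plan can go ahead as written.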